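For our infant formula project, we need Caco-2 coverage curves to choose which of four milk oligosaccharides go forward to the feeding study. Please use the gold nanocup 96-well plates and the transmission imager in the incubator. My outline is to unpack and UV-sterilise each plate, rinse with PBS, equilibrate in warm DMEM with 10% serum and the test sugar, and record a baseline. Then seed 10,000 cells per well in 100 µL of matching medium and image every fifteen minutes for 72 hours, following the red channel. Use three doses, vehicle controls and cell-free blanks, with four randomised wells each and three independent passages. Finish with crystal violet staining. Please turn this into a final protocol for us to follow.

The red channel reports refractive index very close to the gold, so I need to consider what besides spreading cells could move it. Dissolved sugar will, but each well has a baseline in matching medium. The cells must also move the signal strongly enough to rank the sugars, so is serum on gold an adequate footing for them? General principles leave that open. The few experimental results available have favoured a polyethyleneimine (PEI) film over bare gold or collagen, with about 20,000 cells per well, since lighter seeding tends to read sparsely. Not every laboratory sees the benefit, so first compare coated and bare wells at both densities, judging signal and stained coverage.

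Provided that pilot agrees, treat UV-sterilised wells and blanks with 50 µL of 100 µg/mL PEI for two hours at 37°C. Rinse twice with sterile water, as unbound PEI harms cells. Equilibrate in matching medium and only then take the baseline, because the coat changes refractive index. Seed 20,000 cells in 100 µL, image every fifteen minutes for 72 hours, and stain with crystal violet. Keep the planned doses, controls and three passages, adding a few uncoated wells in case PEI masks differences between sugars.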